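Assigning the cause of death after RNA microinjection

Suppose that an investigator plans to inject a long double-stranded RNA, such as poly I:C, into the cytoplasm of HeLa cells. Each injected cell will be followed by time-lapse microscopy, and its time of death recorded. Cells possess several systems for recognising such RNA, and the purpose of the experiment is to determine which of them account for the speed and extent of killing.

The delivery route suggests examining only cytosolic sensors. Yet full, rapid killing of HeLa cells by injected poly I:C requires both PKR and TRIF, the adaptor of endosomal TLR3. TRIF is easily overlooked because its signal kills few cells unaided. PKR renders that signal lethal, at least partly by lowering the caspase 8 inhibitor cFLIP. TRIF must therefore be tested while PKR is active, and the first two steps below matter most.

1. Inject 1 µg/µl poly I:C into parental, PKR knockout, TRIF knockout and double knockout cells, and plot survival over time. Nearly all parental cells die, most within about six hours. Killing is inefficient without PKR, reduced without TRIF, and abolished without both.

2. Stimulate the pathways separately and jointly. Treat PKR knockout cells expressing a gyrase B–PKR fusion with its activator, coumermycin A1, at 10 nM, with 5 µg/ml poly I:C in the medium, or with both. Follow survival for 12 hours. The activator kills about half, external RNA kills few, and the combination kills nearly all through a synergy that requires TRIF.

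3. Blot both cFLIP isoforms and cleaved caspase 8 at 3 hours. Expect cFLIP knockdown to sensitise cells to external poly I:C, and overexpression to partly rescue doubly stimulated cells.

4. Before injection, inhibit endosomal acidification for six hours with 20 µM chloroquine or 20 mM ammonium chloride. Either reduces death. Stain stress granules to confirm that PKR still responds.

5. Treat passage of injected RNA to TLR3 as unproven, since a cytosolic sensor might engage TRIF and the drugs might protect through side effects. Before naming TLR3, check that its knockdown protects as much as TRIF knockdown. Before claiming transfer, assess leakage by expelling the same dose beside PBS-injected cells and scoring nuclear IRF-3.

For other cells, lower doses or injected natural dsRNA, begin with this design and let the knockouts decide whether TRIF belongs in the explanation.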